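Someone who keeps choosing the worse of two options is easily taken for an explorer. If the rewards have recently been switched, though, that person may just be repeating a formerly good choice. Habit fades slowly, and the exploration score counts it in.

A wheat leaf's lower surface is just as easily taken to be wetter than its upper one, probably because infrared water indices respond to the tissue's build as well. Both measures collect a contribution that their names leave out.

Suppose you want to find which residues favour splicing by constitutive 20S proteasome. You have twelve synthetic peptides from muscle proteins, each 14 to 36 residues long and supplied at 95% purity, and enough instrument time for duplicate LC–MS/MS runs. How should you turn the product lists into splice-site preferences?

Pooled lists would mix sequence with an accident of design, namely where each peptide stops. Like habit or leaf structure, this adds to the score uninvited. Products retaining an original end are about half spliced, against roughly 13% of internal products, probably because end fragments need only one cut. Short substrates tend to show higher spliced shares despite fewer possible pairings, and residues near their ends could pass for favoured sites. Unlike habitual choices, terminal products can usually be recognised directly.

1. Sample early, at about two hours, and remove products found in enzyme-free controls.
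2. Search undigested substrate for faulty precursors and exclude products sharing their junctions. Once cut, these impurities look spliced, and the controls miss them.
3. Separate products containing the substrate's first or last residue from the rest, flagging ambiguous mappings.
4. Infer preferences from internal products only. Expect to lose about 70% of spliced identifications, so favour long substrates.
5. Confirm key products with independently synthesized substrate.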